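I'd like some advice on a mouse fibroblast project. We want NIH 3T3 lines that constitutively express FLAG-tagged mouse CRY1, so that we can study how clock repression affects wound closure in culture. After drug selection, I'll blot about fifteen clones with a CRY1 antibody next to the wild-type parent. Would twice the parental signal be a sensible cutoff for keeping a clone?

Your signal will come from both native and introduced CRY1. In human breast cancer cells, that total can drop below the parent's despite far more CRY1 mRNA and repressed targets. Whether fibroblasts do this is unknown, so test before setting a cutoff.

Confirm the tagged band, then measure total CRY1 and Dbp mRNA in several independent positive clones and empty-vector clones, cultured identically. If Dbp falls only with extra protein, use abundance. If it falls reproducibly without extra protein, or you cannot test, omit the cutoff and start by advancing every tagged clone.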